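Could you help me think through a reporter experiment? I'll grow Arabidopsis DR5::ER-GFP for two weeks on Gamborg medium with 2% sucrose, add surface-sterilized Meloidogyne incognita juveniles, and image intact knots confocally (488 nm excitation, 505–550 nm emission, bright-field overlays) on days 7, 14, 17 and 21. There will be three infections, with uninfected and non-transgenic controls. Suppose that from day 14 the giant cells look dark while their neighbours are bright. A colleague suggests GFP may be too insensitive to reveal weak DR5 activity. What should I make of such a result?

The bright neighbours are the useful detail, because they show that the reporter and your imaging work within the same knot. Could GFP still miss weak activity in the giant cells? Yes, since every reporter has a detection limit, but anything hidden below it would be much weaker than the signal next door. That would matter if you claimed zero response, but it leaves the contrast intact. Giant cells also have dense cytoplasm with abundant ER, so they should display ER-GFP well if they make much of it. Provided the bright cells lie at a similar depth, light loss through the gall is a poor explanation too.

I would take the result at face value if it repeats across your three infections and the non-transgenic knots lack that fluorescence. From day 14, DR5-reported auxin response is concentrated in the surrounding cells and is low or undetectable in the giant cells. If they were bright on day 7, you can also say that their response declines as they mature. You don't need a different reporter for that conclusion.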